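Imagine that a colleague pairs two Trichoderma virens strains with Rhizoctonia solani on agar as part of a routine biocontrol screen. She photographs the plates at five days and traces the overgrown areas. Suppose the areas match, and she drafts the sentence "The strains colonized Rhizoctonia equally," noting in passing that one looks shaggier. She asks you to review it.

Her tracings support similar coverage only, because photographs capture neither mat depth nor buried growth. Thicker growth can conceal heavier colonization in T. guizhouense on other hosts. That evidence is slim, but it makes her shaggy strain worth checking.

She should photograph three or four plates per strain, extract DNA from each entire Rhizoctonia colony plus overgrowth, and count Trichoderma copies by absolute qPCR with validated, specific primers. The count includes spores and dead cells. Until she has it, her sentence should read, "The strains covered similar areas."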